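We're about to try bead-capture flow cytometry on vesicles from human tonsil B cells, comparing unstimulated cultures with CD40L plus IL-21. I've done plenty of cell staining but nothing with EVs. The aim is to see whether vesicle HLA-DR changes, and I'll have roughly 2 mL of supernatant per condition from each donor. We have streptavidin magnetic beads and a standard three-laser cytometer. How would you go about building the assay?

I'd capture vesicles directly from cleared supernatant with biotinylated anti-CD81 and detect them with anti-HLA-DR PE (clone L243). Your 2 mL should be enough without purification. Pilot CD63 capture alongside, since activation can change tetraspanin levels. CD9 is less dependable on B cells.

Culture equal cell numbers, around 2 million per mL, in EV-depleted medium for 48 hours. Record live counts at harvest, because unstimulated tonsil B cells die quickly, and shorten to 24 hours if viability is poor. Spin at 300 g for 5 minutes and 2,000 g for 15 minutes, then freeze single-use aliquots at minus 80°C.

Check that your beads are roughly 3 to 6 µm, as nanoscale separation beads won't resolve by scatter. Coat them at the manufacturer's recommended ratio and wash well before adding sample, since RPMI contains competing biotin. Rotate about 20,000 beads with 200 µL of supernatant overnight at 4°C. Resist adding more beads, which spreads the signal thinner. Wash twice in filtered PBS with 0.1% BSA, stain for 45 minutes with titrated antibody, and wash twice more. Gate on single beads, collect at least 3,000, and report background-subtracted median fluorescence.

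Include unconditioned medium with and without stimulants, isotype-coated beads, an isotype detection antibody, and a sample treated with 0.5% Triton X-100 before capture, which should lose most of its signal. On your first donor, run twofold dilutions from 400 to 25 µL in a constant final volume to find the linear range. Raji supernatant makes a good positive control for this and saves precious sample.

Each bead carries many vesicles, so brighter HLA-DR could mean more vesicles or more HLA-DR on each. Stain a parallel tube for CD63 and CD81, then report HLA-DR both per live cell and relative to that signal, paired across five or six donors. If staining is faint, concentrate five- to tenfold on a 100 kDa filter. If activation shifts the tetraspanins substantially, confirm with combined CD63 and CD81 capture.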